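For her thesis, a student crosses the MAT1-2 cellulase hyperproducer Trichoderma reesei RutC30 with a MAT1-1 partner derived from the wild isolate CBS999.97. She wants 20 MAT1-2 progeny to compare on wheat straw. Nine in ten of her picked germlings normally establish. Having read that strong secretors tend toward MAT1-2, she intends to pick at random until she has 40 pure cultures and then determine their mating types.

**1. Will 40 cultures supply enough?**
Almost certainly not. RutC30 is mutagenized and rearranged, and only roughly a quarter of viable progeny from this pairing are MAT1-2, so she should expect about ten. Random picking samples only survivors. Spore death caused by rearrangements is a plausible explanation, though unproven.

**2. Does the tendency among strong secretors help?**
No. It describes enrichment over a low baseline, and MAT1-2 can be a minority even in that group. She needs the whole-population fraction, p. Because the evidence covers just one parental pair, she should confirm p by typing 50–100 unselected isolates against both fertile testers, taking every germling from each plate used.

**3. How many should she pick?**
At p = 0.25, she needs 20/p = 80 cultures on average. For about 95% assurance, the smallest n satisfying np − 1.645√(np(1−p)) ≥ 19.5 is 108. Dividing by 0.9 gives 120 germlings. For a cautious budget, she repeats this with her lower confidence limit. A limit of 0.20 would mean 136 cultures, or 152 germlings.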